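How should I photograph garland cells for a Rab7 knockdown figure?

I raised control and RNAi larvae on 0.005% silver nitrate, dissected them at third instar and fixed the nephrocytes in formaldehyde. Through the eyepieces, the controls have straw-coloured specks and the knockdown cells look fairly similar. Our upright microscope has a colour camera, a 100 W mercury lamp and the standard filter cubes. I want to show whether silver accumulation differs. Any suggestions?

Best answer: Brown the inclusions with UV first, because yellowish granules show poorly in brightfield and can hide a real difference. Warm up the mercury lamp, focus on a cluster in transmitted light, and illuminate it through the DAPI cube for a timed 10 seconds. The browning is permanent. Then take your brightfield picture with fixed camera settings. Treat every cluster in both genotypes identically, including apparently empty ones, since colour depends on light received as well as silver. Ten seconds is not a proven optimum, so check on a spare control that longer exposure adds no darkening.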